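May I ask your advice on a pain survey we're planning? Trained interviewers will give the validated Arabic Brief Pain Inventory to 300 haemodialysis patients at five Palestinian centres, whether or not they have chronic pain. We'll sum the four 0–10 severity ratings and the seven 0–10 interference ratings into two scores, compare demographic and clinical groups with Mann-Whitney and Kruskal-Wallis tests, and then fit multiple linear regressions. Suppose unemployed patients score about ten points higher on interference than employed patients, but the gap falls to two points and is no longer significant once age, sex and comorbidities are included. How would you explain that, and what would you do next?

Think first about who remains employed on haemodialysis. Those patients tend to be younger, have fewer illnesses and, in your setting, are probably more often men. Age, sex, diabetes and vascular disease can all relate to pain interference, so a crude employment comparison carries those differences with it.

One possible worry is that the seven items don't agree well enough to be summed. But the interference items usually correlate strongly, and you are using a validated translation. Random error in the outcome would also mainly widen the intervals in both analyses. It wouldn't shrink a coefficient from ten to two when covariates are added, so it is a poor explanation here.

Including pain-free patients will probably produce a cluster of zeros. That can distort ordinary standard errors, but with 300 patients it is unlikely to create such a large change in the estimate. A more interpretive concern is that unemployment might worsen health, so adjusting for comorbidities could remove part of a real effect. In dialysis patients, though, illness leading to job loss is much the likelier direction.

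I would explain the result as confounding: about four-fifths of the crude gap is accounted for by age, sex and comorbidities, leaving little evidence of an independent association with employment. Next, I would fit the crude and adjusted models on the same patients with robust standard errors, adding age and sex and then comorbidities to see where the gap shrinks. Report both estimates with confidence intervals, since two points on a 0–70 scale is small but the interval may allow more. As a sensitivity check, model the presence of pain separately from interference among those who have it. Unemployed patients still carry the greater burden and merit pain assessment, even though unemployment itself is probably not the main reason.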